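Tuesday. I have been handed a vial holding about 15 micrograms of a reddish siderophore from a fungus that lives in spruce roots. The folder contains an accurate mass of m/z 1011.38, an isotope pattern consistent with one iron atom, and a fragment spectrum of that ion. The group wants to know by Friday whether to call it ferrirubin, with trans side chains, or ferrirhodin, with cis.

Spectra like this arise because people follow the color during purification and so collect the ferric complex, whose fragments barely reflect geometry. I need the free ligand. I'll treat some with 8-hydroxyquinoline and fragment [M+H]⁺ at 958.47. If hydroxyornithine readily drops out of the ring (130.074 Da), leaving every acyl group behind, I'll assign trans. If repeated 112.052 Da acyl losses dominate, I'll assign cis. A faint 828 could just be acyl plus water loss, so I'll check its accurate mass. Precedent is slim, and anything halfway will need standards.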